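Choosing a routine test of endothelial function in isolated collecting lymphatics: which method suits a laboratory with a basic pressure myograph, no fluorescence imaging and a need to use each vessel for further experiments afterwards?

Use acetylcholine in the bath, since it needs only diameter measurements and washes out readily.

1. Equilibrate the vessel at 37°C and 3 cmH₂O without flow for 30 to 60 minutes, then record five minutes of baseline.
2. Add 1 µM acetylcholine for about three minutes. Healthy endothelium typically slows or stops contractions and increases diastolic diameter.
3. If nothing happens, wash and try 10 µM sodium nitroprusside. Relaxation then points to endothelial damage.
4. Wash three times and allow 20 to 30 minutes for baseline to return.

Responses vary with species and site, so set your pass threshold using healthy vessels, and confirm endothelial dependence once on denuded spares. Keep L-NAME for spares too, as it washes out poorly. Imposed flow is the better test if you study shear sensing, but needs matched pipettes and independent end pressures.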